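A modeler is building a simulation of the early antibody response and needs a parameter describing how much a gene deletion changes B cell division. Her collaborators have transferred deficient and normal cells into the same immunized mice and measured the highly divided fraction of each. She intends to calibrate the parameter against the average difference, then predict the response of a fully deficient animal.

Let W and Rw be the highly divided fractions of littermate and reference cells in a matched, entirely wild-type mix. Substituting mutants for the littermate cells gives M = W + a. Because help is shared, the reference may also move, giving Rm = Rw + b. Therefore:

(M − Rm) − (W − Rw) = a − b.

Even this corrected gap cannot distinguish mutant gain from neighbor loss. Run both mixes in parallel and estimate a = M − W and b = Rm − Rw separately, with confidence intervals across mice. Since a still describes cells under competition, check unmixed transfers before predicting a fully deficient animal.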